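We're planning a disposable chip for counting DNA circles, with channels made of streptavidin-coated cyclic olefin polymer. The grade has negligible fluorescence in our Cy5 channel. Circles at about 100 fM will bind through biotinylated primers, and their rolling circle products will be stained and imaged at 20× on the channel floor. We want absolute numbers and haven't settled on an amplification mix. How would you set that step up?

With plastic, most people would ask about autofluorescence, but your choice of grade disposes of that.

I would think about the shape a long polymer takes when it grows against a wall. Counting works if each chain stays in a tight bundle. A chain lying spread out can be too faint to register, or can register several times.

On streptavidin glass, products made in ordinary phi29 buffer do spread, and counts come out low. Your floor carries the same protein, so I suspect the same outcome, which you could mistake for poor capture. Adhesion is only the probable cause, however, and plastic may behave differently.

On glass, 15% PEG 4000 during amplification yields about one bright, round spot per captured circle, whereas compaction oligonucleotides yield far fewer. That optimum belongs to one slide type, so fill separate channels with mixes containing 0, 10, 15 and 20% PEG. Give each 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase, and seal for two hours at 37 °C. Choose by spot number, brightness and roundness. Then measure input and unbound circles by digital PCR across the ligation junction. With a suitable mix, total spots should approach the difference between them.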